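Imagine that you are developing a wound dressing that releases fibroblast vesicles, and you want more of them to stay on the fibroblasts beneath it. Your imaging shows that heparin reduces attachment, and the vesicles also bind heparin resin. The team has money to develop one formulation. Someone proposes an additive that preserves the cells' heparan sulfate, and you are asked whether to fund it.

Before you spend anything, notice that you have only tested heparin. It is a more heavily sulfated, stickier molecule than the sugar on your cells. Vesicles can bind it and be blocked by it while real heparan sulfate keeps them away, perhaps through charge or by covering better sites. Your additive might preserve an obstacle.

So take the sugar off. Give cells heparinases I and III, at 1.2 and 0.6 milliunits/mL, for an hour at 37°C, and stain to verify removal. Digest and repurify vesicles separately. Then compare each with its mock, using equal particle counts for an hour at 4°C.

Here is the part to remember. With fibroblasts, clearing either surface can double binding or a little more. Set your exposure on a digested sample, with room for five times control, or the camera will flatten your answer.

Take the geometric mean of the paired ratios of fluorescence per nucleus. A value reliably above one argues against the additive. Other groups get varying results, so check your own pairing, and measure uptake separately.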